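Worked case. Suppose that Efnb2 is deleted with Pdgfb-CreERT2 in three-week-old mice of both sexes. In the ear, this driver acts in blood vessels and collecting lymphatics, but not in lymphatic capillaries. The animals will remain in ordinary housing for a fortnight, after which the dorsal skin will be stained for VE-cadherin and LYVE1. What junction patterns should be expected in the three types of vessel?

Begin with how the vessels are connected. Two of them lie in series, and only the receiving one loses the gene. In such an arrangement, a map of gene loss can understate the damage, because each stretch depends on the next to carry its contents away.

Here the receiving vessels are the collectors, whose normally continuous junctions break up without Efnb2. The capillaries feed them. A prediction drawn from Cre activity alone would pronounce the capillaries healthy and miss part of the phenotype. The dermal blood vessels keep normal junctions despite being targeted, a fact that has to be known and cannot be deduced.

Expect, then, disrupted collectors and disorganized capillary buttons, even in unchallenged animals at two weeks. The probable link is defective drainage. The capillary staining should look irregular, but conversion into orderly zippers has not been shown, and the proportion of junctions affected is unknown. Because this happens in cells that retain the gene, the same appearance after deletion throughout the lymphatics would not demonstrate cell autonomy.

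To test the prediction, include a recombination reporter and locate capillaries by their blind ends, as LYVE1 can appear on mutant collectors. Measure button length, spacing and orientation against the corresponding segments of tamoxifen-treated control littermates.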